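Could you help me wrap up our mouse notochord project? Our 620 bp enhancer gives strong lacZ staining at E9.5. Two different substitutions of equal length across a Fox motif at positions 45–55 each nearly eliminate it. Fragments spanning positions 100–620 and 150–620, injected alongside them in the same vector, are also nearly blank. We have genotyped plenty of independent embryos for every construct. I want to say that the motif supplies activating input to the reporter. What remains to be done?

Your reading is sound, and you can write it up. Substitutions can overstate a site's importance when an enhancer fails with the site altered yet works with the whole neighborhood gone. That may happen because a damaged region disables the rest, or because deletion removes a repressor along with a real activator. Such a disagreement would call for inverting the region with and without the mutation, and mutating neighboring sites alone and in combination with it.

Your fragments starting at positions 100 and 150 already lack the motif and its surroundings, and they lose expression too. The two kinds of change agree, so you do not need those extra constructs.

For each of your five constructs, tabulate stained embryos out of all transgenic embryos, and describe pattern and strength by tissue. Show the shortened fragments beside the substitutions, noting that they also remove adjacent sites. Then state that the results support activating input through the Fox motif in this reporter. Keep that scope, since a claim about the native gene would require editing the endogenous enhancer.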